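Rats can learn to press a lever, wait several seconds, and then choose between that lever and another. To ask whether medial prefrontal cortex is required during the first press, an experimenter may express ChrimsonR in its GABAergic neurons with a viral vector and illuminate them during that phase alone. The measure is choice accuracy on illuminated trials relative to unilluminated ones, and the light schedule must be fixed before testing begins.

The schedule should come from recordings, because the end of illumination need not be the end of silencing. In mouse secondary motor cortex, 2 ms, 2 mW pulses give complete local suppression at 10 Hz, and quicker trains produce inhibition that persists afterward. Similar persistence in a rat could disturb the wait and be misread as an effect on the press. The mouse rate is only a starting point, however, since even the mouse lateral superior colliculus requires 20 Hz.

Place an optrode in awake rats with the same expression as those to be tested. Mix no-light trials with phase-length trains at 5, 10, 20 and 40 Hz, about 20 per condition, letting activity recover fully each time. Discard light-excited units, which conceal suppression, and compare the rest with no-light firing during and after the train. Go slower if suppression persists and faster if spikes escape between pulses. Alter power or pulse width if every rate fails. Run the lever task with the slowest train that silences completely and releases promptly.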